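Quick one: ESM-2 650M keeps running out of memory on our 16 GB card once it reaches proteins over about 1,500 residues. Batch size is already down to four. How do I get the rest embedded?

Drop to batch size one for the long proteins, since attention memory grows with length squared. Also check these:

- Run under torch.inference_mode(), because model.eval() alone still stores activations for gradients.
- Use model.half(), which roughly halves memory.
- Request only layer 33, turn off contacts and attention outputs, and move results to the CPU immediately. The fair-esm forward pass also discards attention maps when these outputs are off.

For anything that still fails, use windows of 1,022 residues with about 200 overlapping, average the overlapping positions, then mean-pool without special tokens. ESM-2 was trained on crops of about that length, so windowing is also a sensible default for all longer proteins, though it loses interactions between windows. If you need full-length context, run the remaining few on CPU in float32.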